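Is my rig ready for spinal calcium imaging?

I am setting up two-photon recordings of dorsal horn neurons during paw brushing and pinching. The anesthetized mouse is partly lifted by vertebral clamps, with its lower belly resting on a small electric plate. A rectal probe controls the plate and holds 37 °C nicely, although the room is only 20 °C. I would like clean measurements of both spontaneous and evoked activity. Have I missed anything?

Find out how hot the belly gets. Your controller will keep heating until the rectal probe is satisfied, whatever happens to the skin. The excess of contact over core temperature is approximately the animal's net heat deficit divided by the product of contact area and conductance per unit area. Your cold room increases the deficit, and the clamps shrink the area.

On water-heated scanner beds, this can mean 44–47 °C underneath a mouse whose back is about 35 °C. Those figures may not transfer to your plate, but the physics does. Since heat nociceptors engage at about 40–42 °C, some of your "spontaneous" activity could be driven or inhibited by the heater.

Mount a mouse as usual and let it stabilize. Slip a fine calibrated probe between skin and plate, directly above the element, then check the edge of the contact and the back. Judge by the hottest site. If it tops about 39 °C, box in the stage and warm the air to around 36 °C so the plate can run cooler. Broaden the contact too, then confirm that belly, back and rectum are within about half a degree of target.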